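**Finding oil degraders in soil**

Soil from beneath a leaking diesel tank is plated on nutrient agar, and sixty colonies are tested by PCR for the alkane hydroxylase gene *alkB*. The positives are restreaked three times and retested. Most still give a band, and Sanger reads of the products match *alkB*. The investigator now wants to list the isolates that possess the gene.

That list requires a measurement of gene copies per genome. Endpoint PCR detects template a thousand to millions of times below a carrier's level, and such traces can outlast five restreaks. Sanger sequencing identifies the template without establishing whose it is.

Run replicate qPCRs for *alkB* and a single-copy chromosomal reference on equal amounts of DNA from early pure cultures. Include a verified carrier, a noncarrier and an extraction blank, and check melting curves. For each assay, plot Cq against log10 template and calculate E = 10^(−1/slope). Relative abundance is then

R = E_target^ΔCq_target / E_reference^ΔCq_reference,

where ΔCq is the carrier's Cq minus the isolate's.

List isolates whose R stays near 1 over about five passages, and report values around 0.001 or below as trace signals. For intermediate values, test several separate colonies. These boundaries rest on limited evidence, so sequence the genomes of representative and doubtful isolates. A carrier shows the gene within recognizable flanking sequence, at roughly chromosomal depth or higher.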